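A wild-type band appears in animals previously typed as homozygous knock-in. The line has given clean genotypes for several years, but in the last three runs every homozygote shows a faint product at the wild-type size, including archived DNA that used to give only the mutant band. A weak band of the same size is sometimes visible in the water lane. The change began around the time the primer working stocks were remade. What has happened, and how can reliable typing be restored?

The new primer stocks, or the water used to dilute them, are almost certainly contaminated with wild-type DNA or old PCR product. The archived samples and water lane show that the animals haven't changed.

1. Discard the working primers, water and opened master mix.
2. Clean the bench and pipettes with 10% bleach, then rinse.
3. Make single-use primer aliquots using fresh water and filter tips, away from PCR products.
4. Run several water blanks alongside known wild-type, heterozygous and homozygous DNA.

If the band persists in the blanks, reorder the primers, since the concentrated stocks may be contaminated too. If it persists only in samples, extract fresh DNA. Once the controls are clean, retype everything from those three runs before making breeding or culling decisions.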